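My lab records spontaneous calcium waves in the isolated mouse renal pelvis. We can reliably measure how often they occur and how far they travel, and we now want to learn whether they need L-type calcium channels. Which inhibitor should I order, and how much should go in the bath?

Order nicardipine, isradipine and the selective T-type blocker TTA-A2. Give each to separate preparations in tenfold increments spanning 1 nM to 10 µM, with parallel vehicle controls.

One inhibitor can mislead you, since waves may continue normally in 1 µM nicardipine yet become undetectable in equally concentrated isradipine. The cause is unsettled, but Cav1.3 may withstand the former, and the latter also reaches T-type channels.

Infer L-type dependence when both suppress waves at submicromolar doses. If they disagree, report sensitivity to the particular drug, and use TTA-A2 to assess a T-type contribution.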